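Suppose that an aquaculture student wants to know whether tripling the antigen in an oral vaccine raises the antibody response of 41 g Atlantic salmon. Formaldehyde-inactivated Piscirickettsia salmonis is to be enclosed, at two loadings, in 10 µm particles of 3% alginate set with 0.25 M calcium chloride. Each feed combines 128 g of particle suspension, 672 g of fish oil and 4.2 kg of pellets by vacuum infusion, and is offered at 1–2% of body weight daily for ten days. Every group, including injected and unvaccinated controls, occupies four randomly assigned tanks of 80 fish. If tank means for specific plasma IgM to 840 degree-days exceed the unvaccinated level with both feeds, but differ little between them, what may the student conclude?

The obvious reading is that both oral vaccines raise specific antibody, and that tripling the antigen adds little.

That reading depends on the fish eating their doses, so it is worth asking whether the particles could put them off the feed. The suspension makes up 128 g of a 5 kg batch, or about 2.6%, and is mostly water. At 3% alginate, it contributes roughly 4 g of polymer, less than 0.1% of the feed. Alginate is a bland material used as a feed binder, and these tiny particles are drawn into the pellets with about five times their weight of palatable fish oil. Both feeds also carry the same amount of suspension, so any effect of the carrier on appetite would be shared. To cancel the difference in dose, the high-loading group would have to eat only about a third as much as the other. That is implausible with this formulation, and would leave conspicuous amounts of uneaten feed.

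The straightforward reading therefore holds. The student may conclude that both feeds induced specific plasma IgM, and that tripling the loading gave no appreciable further increase up to 840 degree-days under this ten-day regimen. The comparison rests on four randomised tanks per group, and the confidence interval for the difference between feeds shows how large a gain could have been missed. For this antibody response, the lower loading is the more economical choice.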